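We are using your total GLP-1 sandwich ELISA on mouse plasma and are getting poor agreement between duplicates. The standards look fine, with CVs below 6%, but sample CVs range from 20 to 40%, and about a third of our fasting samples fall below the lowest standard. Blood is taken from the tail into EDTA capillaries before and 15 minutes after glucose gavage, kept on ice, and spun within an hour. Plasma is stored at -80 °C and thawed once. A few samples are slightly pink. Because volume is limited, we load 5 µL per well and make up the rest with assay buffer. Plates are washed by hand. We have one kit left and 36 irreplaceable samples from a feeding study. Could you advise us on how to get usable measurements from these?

The likeliest problem is that 5 µL puts your samples at the bottom of the curve, where small absorbance differences become large concentration errors. Please hold the study samples until you have run a pilot on two or three strips.

Using spare fasting and post-glucose plasma, compare 5 µL with the largest volume you can afford, up to the protocol's specification. Include blanks, a low standard and spiked plasma. If more plasma tightens the duplicates, low signal was responsible. Scatter well within the curve suggests fibrin, pipetting or washing, while spike recovery outside about 80 to 120% suggests matrix interference.

Thaw samples on ice, mix, and spin at 10,000 g for five minutes at 4 °C. Prepare any dilution once for both wells, reverse pipette, and wash with consistent fills and thorough blotting. Flag pink samples, since haemolysis can interfere, and check whether excluding them changes your conclusions.

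Budget wells carefully, as 36 duplicates plus 16 standard and blank wells leave only one strip. We would favour the fuller pilot followed by single wells at the higher volume, duplicating a subset, because one measurable result beats two below range.

If fasting plasma remains too low, use a more sensitive small-volume assay validated for mouse. Report any remaining low values as below the quantification limit rather than zero, and base your comparison on the 15-minute samples.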